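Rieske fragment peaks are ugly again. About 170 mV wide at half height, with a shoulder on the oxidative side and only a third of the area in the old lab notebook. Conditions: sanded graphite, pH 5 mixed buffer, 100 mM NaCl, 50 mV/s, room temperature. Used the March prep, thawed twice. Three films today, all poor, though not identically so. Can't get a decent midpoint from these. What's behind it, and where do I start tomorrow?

My best bet is that the twice-thawed March prep has deteriorated. A one-electron peak should be near 90 mV wide, so 170 mV with a shoulder suggests mixed populations, and apoprotein competing for the surface would explain the low area. Next is the graphite, since uneven sanding or contamination would give variable coverage and orientation.

Tomorrow I'll start with a UV-visible spectrum, comparing the ratio of cluster absorbance to 280 nm with the original in the same oxidation state. Then I'll run a blank in fresh buffer and compare March protein with a never-thawed aliquot or another prep, using fresh abrasive, brief sonication and a thorough rinse before each film.

If only March is poor, I'll spin it down and repurify by gel filtration, or replace it, and freeze single-use aliquots. If both are poor, I'll suspect the surface and try another electrode and a 1 µm alumina polish, checking the notebook for any coadsorbate I've omitted. If peaks start well and then decay, I'll work near 4 °C. If they still decay or stay poor, I'll form and measure a fresh film at pH 7, since acidity that a protein tolerates in solution can sometimes damage it irreversibly on an electrode. Taking a good film to pH 5 and back, against a control kept at 7, will show whether that applies here.

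Today's midpoints aren't worth quoting. I want single peaks about 120 mV wide or less, with midpoints agreeing within 10 mV across films. Failing that, I'll use a mediated optical redox titration on sound protein.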